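Dear colleague,

When partial ability earns a full score, damage goes unnoticed. Insects injected with a very lethal bacterium may die just as fast from a slightly weakened strain, probably because either overwhelms them. The weakness can emerge once the dose is low enough for a few to survive the parent. With that in mind, let me turn to your proposal.

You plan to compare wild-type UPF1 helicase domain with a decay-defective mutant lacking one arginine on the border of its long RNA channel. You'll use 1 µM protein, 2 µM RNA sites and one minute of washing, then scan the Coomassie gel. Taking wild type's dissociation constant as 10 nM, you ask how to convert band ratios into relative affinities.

Your conditions also let a weaker contender score fully. RNA is your injected dose and recovery your death count, so a ratio near one could pass off a tenfold defect as trivial. Washing adds a complication that the insects lack, since recovery also depends on how quickly complexes fall apart.

Despite its phenotype, your mutant may give almost the wild-type band, probably because many backbone contacts remain and RNA is plentiful. Labs disagree here, so see for yourself. Report input-normalized bands simply as recovery, and obtain relative affinities from gel shifts, diluting each protein through half-maximal binding against trace RNA.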